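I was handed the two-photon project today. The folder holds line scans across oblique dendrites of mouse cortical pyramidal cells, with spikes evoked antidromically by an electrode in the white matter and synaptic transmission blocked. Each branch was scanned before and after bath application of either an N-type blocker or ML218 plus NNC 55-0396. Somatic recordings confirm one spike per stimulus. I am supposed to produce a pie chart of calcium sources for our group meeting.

A pie chart would assume that each branch saw the same spike in both scans. I only know that the soma fired, and using two-photon optics does nothing to hold dendritic voltage fixed.

On the proximal apical trunk of mouse layer-5 cells, this T-type pair makes the spike smaller, so lost fluorescence need not mean much T-type entry. Blocking N-type channels there cuts BK potassium channel activation, stretching the spike until calcium actually climbs. My obliques could behave differently, especially as the literature is mixed. I have to look.

I therefore need voltage-dye recordings at matching branch positions, with the same stimulation and bath application. I will need about 20 kHz, which may mean borrowing the camera rig. I will compare heights, then align peaks and look for drug-minus-control differences exceeding baseline noise.

If I see early broadening or extra calcium, I will preblock BK with 1 μM iberiotoxin and calculate 1 − (both drugs)/(iberiotoxin), labeling it as a broadened-spike estimate. If the spike drops, that share stays unknown, and I will try an unrelated compound.

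For the meeting, I will show unranked drug-sensitive fractions and explain that waveform changes may contribute.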